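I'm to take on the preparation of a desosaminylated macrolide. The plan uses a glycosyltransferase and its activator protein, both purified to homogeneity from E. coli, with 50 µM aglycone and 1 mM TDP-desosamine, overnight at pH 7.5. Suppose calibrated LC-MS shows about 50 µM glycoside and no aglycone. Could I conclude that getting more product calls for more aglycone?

Reading complete conversion as sufficient sugar gives me pause, since a supply can be drained by other users. In fly wings, an overproduced receptor can weaken a related receptor's signal, probably by monopolizing a partner that both require. In living E. coli, native pathways consume the TDP-sugar precursor, and deleting them can raise macrolide titre tenfold even when, puzzlingly, no aglycone accumulates.

But that takes competing consumers and a limited pool, and my tube has neither. Purification leaves the host's pathways behind, and the finished donor starts in twentyfold excess. Nor is there a synthase whose output could quietly fall: I pipette in the aglycone, and all of it would be accounted for.

So yes, aglycone would be setting the yield. I'd raise it to 100 µM, keep the donor unchanged, and measure product as usual.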